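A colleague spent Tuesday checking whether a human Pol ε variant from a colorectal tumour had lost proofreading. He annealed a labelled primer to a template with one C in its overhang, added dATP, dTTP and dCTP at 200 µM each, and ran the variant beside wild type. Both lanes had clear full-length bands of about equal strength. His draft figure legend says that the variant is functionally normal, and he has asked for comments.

The legend is unsupported, because an enzyme with no proofreading could give the same picture. Without dGTP, wild-type Pol ε readily traverses C at these concentrations, chiefly by inserting A, and does so about as often as exonuclease-dead enzyme.

The essential correction is to change the template base. He should make substrates with a unique A, G or T and leave out dTTP, dCTP or dATP, respectively. He should also include an exonuclease-dead control and equalise polymerase activities using all four nucleotides.

The test reactions need 200 µM of each remaining dNTP and a several-hundredfold surplus of DNA. Merely lowering the nucleotides on his present template is unlikely to separate the controls. He should sample every minute for four minutes at 37 °C, compute 100 × full-length / (full-length + stalled), and average the values if they are stable while products accumulate and primer remains plentiful.

Reports from different groups do not fully agree, so he should pilot each substrate and classify the variant only where the dead control clearly outstrips wild type.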